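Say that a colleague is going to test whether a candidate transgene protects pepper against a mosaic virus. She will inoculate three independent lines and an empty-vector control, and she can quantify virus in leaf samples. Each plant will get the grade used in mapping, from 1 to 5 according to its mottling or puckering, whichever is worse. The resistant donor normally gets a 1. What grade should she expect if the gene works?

Each grade comes from two observations, mottling M and puckering P, so G = max(M, P). If P stays at 3 while M falls from 3 to 1, G remains 3. A working gene therefore need not lower G. Resistance transgenes can relieve symptoms this unevenly, so she should record M and P separately in her first infection. If they move together, G will serve. Otherwise, she should compare each with the empty-vector plants and measure virus. Less virus and one reduced symptom in independent lines establish resistance, even without the donor's grade.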